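A hasty reader, seeing that heart muscle cells grown from human stem cells stay the same size under a compound, would call it inactive. Yet it may have switched on the genes associated with enlargement. Even strong stimulants can leave cell area unchanged, possibly because these cells are flat and immature.

Young brain organoids invite a similar error. They contain an enzyme that activates thyroid hormone, but their culture medium may show none of its product, possibly because the cells retain or destroy it. Disrupted tissue reveals the activity. In both cases, the measurement lies downstream of the process, and whatever stops partway goes unseen.

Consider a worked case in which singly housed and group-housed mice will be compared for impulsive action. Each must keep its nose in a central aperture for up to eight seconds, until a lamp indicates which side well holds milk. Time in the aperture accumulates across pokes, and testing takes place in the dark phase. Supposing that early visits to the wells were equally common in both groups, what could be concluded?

A well visit is also a downstream event. Leaving the aperture corresponds to gene activation or hormone production, and reaching the well to enlargement or export. Mice that set off and cancel add nothing to the count, so an effect of housing could be wrongly dismissed. We could conclude only that completed premature responses did not detectably differ.

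In rats on such schedules, incomplete responses outnumber completed ones severalfold and can expose otherwise hidden differences, especially at long holds. For mice this is a suspicion, to be tested by scoring both as main outcomes. From the aperture timestamps, recover every pre-cue withdrawal followed by a quick return without a well visit. Set duration cutoffs blind to housing, express both counts per trial, and compare groups separately at short and long holds, with the boundary chosen beforehand.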